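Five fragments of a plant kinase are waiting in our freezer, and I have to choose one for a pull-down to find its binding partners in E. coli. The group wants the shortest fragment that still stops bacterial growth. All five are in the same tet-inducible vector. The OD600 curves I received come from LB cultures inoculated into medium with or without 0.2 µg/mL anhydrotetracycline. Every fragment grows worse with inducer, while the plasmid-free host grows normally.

Picking the shortest fragment now could send us hunting for partners of an inactive peptide. Anhydrotetracycline given from the outset can slow cells carrying the vector alone, so all five might look inhibitory regardless of insert. The healthy plasmid-free host doesn't exclude that. Merely adding an empty vector to this design could make active fragments look harmless beside a sick control.

I'll regrow the fragments and empty vector in independent triplicates from OD600 0.05, **withholding inducer until 0.5**. Then I'll split each between 0.2 µg/mL inducer and solvent and take half-hourly readings for four hours. My score will be induced minus uninduced doublings, where doublings are log2(OD two hours later / OD at the split).

That density isn't proven for every strain, so the empty-vector halves must track each other. Failing that, I'll induce later or more gently.

The pull-down gets the shortest fragment scoring clearly below empty vector, once I've checked for filamentation. I'll confirm expression before rejecting shorter ones, remembering that this brief assay can overlook weak activity.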